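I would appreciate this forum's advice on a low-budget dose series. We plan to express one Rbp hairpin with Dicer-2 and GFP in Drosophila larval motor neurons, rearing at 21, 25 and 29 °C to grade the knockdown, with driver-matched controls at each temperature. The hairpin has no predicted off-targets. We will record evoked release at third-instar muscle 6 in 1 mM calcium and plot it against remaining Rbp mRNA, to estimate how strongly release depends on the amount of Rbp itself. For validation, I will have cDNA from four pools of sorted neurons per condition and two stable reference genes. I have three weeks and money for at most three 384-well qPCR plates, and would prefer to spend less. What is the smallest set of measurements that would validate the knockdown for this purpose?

The obvious minimum is Rbp plus your two references. That would show whether temperature really grades the knockdown. Sorting limits dilution by other tissues, and your matched controls account for temperature's direct effects on expression and release.

However, you want to attribute the change in release to Rbp itself, which assumes that the rest of the release machinery stays constant. Having no predicted off-targets argues against direct silencing of other genes, but says nothing about the neuron's response to losing Rbp. Other active zone transcripts might fall with it or rise in compensation. Either response could follow the dose and give a smooth curve with a misleading slope, and stable reference genes would not reveal it. Your existing cDNA can test this cheaply, with brp, cac, unc-13 and Rim as sensible candidates.

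The other gap is that mRNA need not track synaptic protein proportionally, particularly when temperature changes both development time and turnover. More qPCR cannot resolve that.

Three temperatures × two genotypes × four pools gives 24 samples, or 24 × 2 = 48 wells per gene in duplicate. Rbp, two references and four partners need 7 × 48 = 336 wells, leaving 384 − 336 = 48 for no-template controls, pooled no-RT controls and short dilution series. The extra genes therefore cost primers and reagents, but no additional plate.

I would run that single seven-gene plate, with the Rbp amplicon outside the hairpin region, and normalize each knockdown to its own temperature control. I am fairly confident that Rbp will fall, less sure that you will get three distinct levels, and unsure whether the partners will hold steady. If their confidence intervals exclude substantial changes, attributing the curve to Rbp is more defensible. If they move, report it as the combined effect of Rbp knockdown and the accompanying changes.

As one precaution, stain a few muscle 6 terminals per condition for Rbp if you can borrow an antibody. Otherwise, limit your claim to dependence on Rbp mRNA.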